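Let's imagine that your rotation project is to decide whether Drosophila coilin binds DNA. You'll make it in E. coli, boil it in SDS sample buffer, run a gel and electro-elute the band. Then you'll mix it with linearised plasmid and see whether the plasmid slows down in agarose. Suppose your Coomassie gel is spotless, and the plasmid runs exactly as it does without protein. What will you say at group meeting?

I hope you'll say that you have another gel to run. Bacterial RNA stays with coilin through all that harsh handling, and Coomassie won't show it. Remove the RNA and fly coilin goes from no shift to a slight one. Human coilin gains more.

So split your stock, mock-incubate half, and give the rest RNase before any plasmid. Begin at 0.5 units of RNase A and 20 of T1 per 500 nanograms, for thirty minutes at 37°C, and adjust. Run the halves together. Add a lane of enzymes with plasmid, because RNase A can bind DNA, and one of treated coilin by itself, because surviving bacterial DNA can imitate a shift.

If you still see little, ask whether the protein is dissolved and whether stained agarose shows RNA. With digestion products removed, you want an A260/280 somewhere around 0.5–0.7, remembering that DNA lifts it too. If the digest fails, borrow from other proteins and try anion exchange, or on-column 4–8 M urea and refolding, then check again. Bring us the gel made with soluble, RNA-free coilin.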